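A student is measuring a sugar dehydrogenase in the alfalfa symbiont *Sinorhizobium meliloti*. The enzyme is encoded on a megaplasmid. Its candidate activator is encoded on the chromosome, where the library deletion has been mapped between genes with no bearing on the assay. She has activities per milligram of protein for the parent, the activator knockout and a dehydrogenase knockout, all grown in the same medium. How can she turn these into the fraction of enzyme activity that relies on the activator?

Begin with what contributes to each reading.

1. Let B be the background from other enzymes, and let T be the target enzyme's activity in the parent. The parent's reading is P = B + T.

2. Removing the dehydrogenase gene leaves only background, so that strain gives K = B.

3. Let f be the fraction of T that requires the activator. Also let s be the fraction of target function that physically survives construction of the activator knockout. That mutant then gives R = B + sT(1 − f).

4. Decide whether s is known. If a deletion runs into a neighboring target's coding sequence or promoter, s can be zero. Then R equals B for every value of f, and no amount of replication can recover the dependence. For neighboring genes, one therefore maps the interval between the construction primers' homology arms and builds a narrower deletion if the target is affected.

Here the mapped deletion is chromosomal, its neighbors do not affect the assay, and the target lies on a separate DNA molecule. The deletion cannot extend into it. Thus s = 1, and the existing strain is suitable.

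5. Subtract to eliminate the background. This gives P − R = fT and P − K = T.

6. Divide to obtain f = (P − R) / (P − K). She should insert the mean activities and estimate uncertainty from independent cultures. A value near one means almost complete dependence, while a value near zero means little dependence in this medium. Neither establishes whether the activator binds the target promoter.

The algebra follows from general genetic reasoning and assumes that B is the same throughout. If she has cause to doubt that, she can measure a strain lacking both genes, call its reading D, and use f = 1 − (R − D) / (P − K). Otherwise, the ordinary three-strain calculation answers her question with the data already in hand.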